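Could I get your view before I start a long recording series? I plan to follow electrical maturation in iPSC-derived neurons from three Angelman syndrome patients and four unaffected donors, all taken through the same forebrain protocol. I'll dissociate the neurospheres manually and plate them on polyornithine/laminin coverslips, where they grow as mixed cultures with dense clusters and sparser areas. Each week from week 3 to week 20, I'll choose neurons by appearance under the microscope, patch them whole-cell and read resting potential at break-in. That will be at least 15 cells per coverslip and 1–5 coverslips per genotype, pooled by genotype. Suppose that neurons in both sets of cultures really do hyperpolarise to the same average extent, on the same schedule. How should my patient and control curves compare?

If both sets of neurons hyperpolarise by the same amount on the same schedule, and start from similar values, the curves should lie on top of each other. Both should begin relatively depolarised and become more negative over the weeks, probably flattening later on.

What could pull them apart? I wonder about choosing cells by eye. Large, smooth neurons with well-developed processes tend to be more mature, and cells beside clusters may differ from isolated ones, so your sample won't be a perfect cross-section of the culture. But a preference for good-looking cells would shift both curves in the same direction, probably a little more negative than the true average. To open a gap, the selection would have to work differently in the two genotypes. For example, you would have to patch mainly cluster edges in controls and isolated cells in patients, or appearance would have to track resting potential differently in the patient lines.

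Nothing you describe points that way. The cultures share a protocol and substrate, and the same person applies the same criteria to both. Chance differences in which cells you pick will change direction from week to week, so they add scatter without building a sustained separation. As a rough guide, if cells vary with a standard deviation of 10 mV, a mean of 15 cells has a standard error of about 2.5 mV, with coverslip and donor variation on top. Weeks with only one coverslip will therefore look the noisiest, and gaps of several millivolts at those points would be unremarkable.

So the obvious reading holds. Expect overlapping patient and control curves that fall at the same rate to about the same level by week 20, crossing now and then, with no consistent genotype difference.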